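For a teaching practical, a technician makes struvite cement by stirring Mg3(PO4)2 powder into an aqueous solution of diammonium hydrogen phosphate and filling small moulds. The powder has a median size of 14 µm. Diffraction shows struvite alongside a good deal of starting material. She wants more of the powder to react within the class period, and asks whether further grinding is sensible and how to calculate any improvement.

Reaction begins at grain surfaces. A sphere of diameter d and density ρ has area πd² and mass ρπd³/6, so its area per gram is 6/(ρd). Halving the diameter thus doubles the surface available for dissolution.

That argument can fail in water-free glycerol pastes, where water must seep in and fines apparently obstruct it, favouring dittmarite over the more hydrated struvite. This cement is stirred with an aqueous solution, so water surrounds the grains from the outset. Finer grinding is the sensible first step.

To measure the benefit, count magnesium. Rietveld refinement supplies weight fractions, and dividing each by its molar mass gives relative moles. Struvite contains one magnesium per formula unit, as do any dittmarite and newberyite, so their combined amount P represents P moles of reacted magnesium. Residual powder, R, holds 3R. Conversion is therefore P/(P + 3R), neglecting amorphous material.

She should grind a portion finer, keep the solution and mixing ratio unchanged, and compare conversion at the same age, checking that students still have time to fill their moulds.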